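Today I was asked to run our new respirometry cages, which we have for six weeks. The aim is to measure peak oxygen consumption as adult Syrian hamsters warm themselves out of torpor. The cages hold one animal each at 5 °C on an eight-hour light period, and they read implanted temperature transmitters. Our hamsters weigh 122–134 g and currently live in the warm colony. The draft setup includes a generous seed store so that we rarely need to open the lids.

The seed store is what I need to change. With ample food, these animals could spend three months awake, and I would measure only cold exposure. Shortage should bring hibernation forward by about two months.

First I'll confirm that arousals in underfed animals answer our question and that our approval explicitly allows restriction in the cold. Days 0–20 will be normally fed, with a target weight of 115–135 g, since animals over 140 g often hibernate badly. I'm tempted to trim this stage, but they might then enter torpor without continuing to cycle, probably for lack of developed brown fat.

On day 21 I'll remove buried food, spare the nests and provide 10 g. Day 22 gets 5 g, and every later day gets 3 g. Water stays available. That should yield a few cycles from around day 31.

The evidence is from a single laboratory and leaves chow versus seeds unclear, so I'll pilot one, tracking weight, onset and arousals. I'll log temperature hourly, observe breathing for five minutes daily, and agree on rewarming and refeeding limits. Undetectable breathing means calling the vet immediately.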